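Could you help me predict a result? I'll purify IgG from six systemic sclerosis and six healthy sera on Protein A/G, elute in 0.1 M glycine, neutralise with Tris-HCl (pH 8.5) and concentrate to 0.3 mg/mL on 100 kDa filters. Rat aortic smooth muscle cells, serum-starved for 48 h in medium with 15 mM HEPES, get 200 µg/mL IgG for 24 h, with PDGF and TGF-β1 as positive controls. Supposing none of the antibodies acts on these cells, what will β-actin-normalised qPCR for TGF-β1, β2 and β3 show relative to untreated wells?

Inactive antibodies would leave expression unchanged only if the wells were otherwise alike. Reaching 200 µg/mL from a 0.3 mg/mL stock means that two-thirds of each well is IgG preparation. A 100 kDa filter concentrates IgG but leaves glycine and Tris concentrations unchanged, and no buffer exchange is described.

The cells would therefore receive roughly 60 mM glycine and probably tens of millimolar Tris, while the medium's salts, calcium, glucose and other nutrients fall to a third of normal. HEPES would fall to about 5 mM, giving little control over the added buffer. For serum-starved cells exposed for 24 h, these changes are large enough to disturb cell volume, intracellular pH and stress signalling. They could also alter β-actin expression, shifting all three ratios. PDGF and TGF-β1 controls in ordinary medium would not reveal this.

The likeliest result is that TGF-β transcripts differ from untreated wells in both IgG groups, with similar shifts for systemic sclerosis and healthy samples, even though no antibody is active. The direction and size for each isoform cannot be predicted without a test. The IgG should be exchanged into culture medium, or into PBS and concentrated to several mg/mL, and compared with a volume-matched vehicle. Including the filter flow-through at two-thirds of the well volume would measure the buffer effect directly, with a second reference gene to check β-actin.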